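Dear student,

A microbiologist naturally assumes that sticky bacteria will settle in a standing tube. But settling also requires cells to meet and build sinking clumps, so a protein can hold packed cells together without changing it.

Likewise, a drug can deplete *Theileria* parasites while the white cells whose growth they drive keep multiplying, possibly because the survivors suffice. Watching host growth misses that drug. Both tests demand a consequence beyond the activity sought.

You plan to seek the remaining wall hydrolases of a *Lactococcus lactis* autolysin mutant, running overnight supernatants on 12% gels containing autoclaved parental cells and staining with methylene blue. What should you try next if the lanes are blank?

Your bands also demand something extra: cut wall must leave the gel, as sticky cells must sink. You could therefore undercount enzymes. In *Enterococcus faecalis*, a hydrolase invisible on parental walls clears autoclaved cells of a less cross-linked mutant, probably because fewer cuts dismantle them. For your organism this is only a suspicion, best tested by making clearing easier.

Obtain a penicillin-binding protein mutant of your own strain, since another strain's walls may be less digestible, and confirm a higher ratio of muropeptide monomers to oligomers. Autoclave exponential-phase cells and strip the wall polymers from half with trichloroacetic acid, which helps some enzymes and abolishes digestion by others. Cast each half separately at about 0.2% weight/volume, and run them beside identically prepared parental gels.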